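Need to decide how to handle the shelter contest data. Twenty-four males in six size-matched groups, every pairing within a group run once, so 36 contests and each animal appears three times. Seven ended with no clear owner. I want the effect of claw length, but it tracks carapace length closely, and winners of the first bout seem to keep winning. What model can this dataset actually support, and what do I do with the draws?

Fit a Bradley-Terry model, essentially a logistic regression with one row per contest and differences between opponents as predictors. With 29 decided contests, you can support about two: claw length difference and prior experience, such as the difference in previous outcome (win 1, loss minus 1, otherwise 0). I'd use a Bayesian fit with Normal(0, 1) priors on standardized slopes and a regularized male effect, since animals recur. Group effects cancel within pairs.

Size matching may already have dealt with carapace length, so check the correlation between the within-pair differences. If it's low, add carapace difference as a sensitivity check. If it's high, these data can't separate claw from body size, and you'd need body-matched pairs with contrasting claws.

Treat the winning streaks cautiously, because better fighters keep winning without any winner effect, and three bouts each can't distinguish the two. Report the claw estimate without experience as your main result, since earlier wins may themselves reflect claws, then show it adjusted.

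Leave the seven draws out of the main fit, report them, and check the result with an ordinal model of loss, draw and win using all 36. Look at those videos first: a standoff is a real tie, while a pair that never engaged says little about fighting ability and should stay out.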